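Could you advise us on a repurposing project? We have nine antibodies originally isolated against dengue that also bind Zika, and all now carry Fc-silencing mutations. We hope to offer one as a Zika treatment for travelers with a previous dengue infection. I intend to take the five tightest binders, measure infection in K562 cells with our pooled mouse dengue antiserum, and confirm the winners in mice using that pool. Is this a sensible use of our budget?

Spend first on human sera, because the enhancing serum can determine your winners. Mice and people target different sites, so an antibody unable to compete with your pool might work in a traveler. Keep all nine for now, as binding strength is a weak guide between epitope classes.

1. Source at least two donors with a single past dengue infection and no Zika history. Establish where each serum's enhancement peaks on K562 cells.
2. Using that dilution, give virus 30–45 minutes with serum and a similar interval with candidate before adding cells.
3. After 48 hours, express infection as a fraction of the serum-only value. Regard less than about 0.5 at 1,000 ng/mL as encouraging.
4. Establish a mouse dose for every serum, then test the panel alongside nonbinding, protective and nonimmune-serum controls.
5. Eliminate on those animal results, reserving your mouse pool as a tougher tiebreaker.

I am extrapolating from a small amount of dengue work with no clinical confirmation. Verify, donor by donor, that lower fractions really accompany better protection against Zika.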